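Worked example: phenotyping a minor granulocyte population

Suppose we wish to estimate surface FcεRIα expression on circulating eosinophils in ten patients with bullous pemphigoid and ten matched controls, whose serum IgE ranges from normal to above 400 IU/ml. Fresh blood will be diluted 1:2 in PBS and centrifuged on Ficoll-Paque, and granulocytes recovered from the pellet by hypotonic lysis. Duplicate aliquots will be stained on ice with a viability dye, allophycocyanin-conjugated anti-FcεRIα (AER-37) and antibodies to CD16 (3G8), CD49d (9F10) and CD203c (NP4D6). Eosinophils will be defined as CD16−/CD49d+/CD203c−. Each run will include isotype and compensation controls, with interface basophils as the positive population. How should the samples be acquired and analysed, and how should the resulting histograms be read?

Acquire all samples at the same settings, aiming for roughly 5,000 to 10,000 eosinophils per tube, and read a rightward shift from the isotype histogram as surface FcεRIα. After compensation, gate on granulocyte scatter, singlets and live cells, then on CD16−/CD49d+/CD203c− events. Subtract the isotype's median fluorescence from the anti-FcεRIα median, average the duplicates, and compare the ten patients with their controls, using a paired test if they were individually matched. An overlapping histogram means that expression is absent or below detection, provided the basophils are bright.

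Eosinophils may make up only a few percent of control granulocytes, so several hundred thousand total events may be needed. The gate removes CD16-positive neutrophils and CD203c-positive basophils, whose abundant receptor would otherwise create a bright tail. Eosinophils are also autofluorescent, which is why background must come from the same gate in the same donor. Their FcεRIα staining is usually weak, so expect a small shift of the whole peak, which the median describes better than a percentage of positive cells.

Could IgE already on the receptor hide it in donors with high serum levels? That would require the antibody to compete with IgE, but AER-37, also called CRA-1, binds the α chain outside the IgE-binding site and detects both occupied and free receptors. No stripping step is needed, and the shift can be read as total surface FcεRIα across the whole IgE range.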